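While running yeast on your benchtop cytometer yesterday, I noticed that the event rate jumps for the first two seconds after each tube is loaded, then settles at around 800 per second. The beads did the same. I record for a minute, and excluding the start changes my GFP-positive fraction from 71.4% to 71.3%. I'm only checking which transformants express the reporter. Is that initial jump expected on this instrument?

Yes, a brief jump after loading is normal on benchtop cytometers. Many boost the sample to get it to the flow cell quickly, and the flow then takes a moment to settle. Seeing the same thing with beads points to the fluidics, and a steady 800 events per second is a comfortable rate.

The difference between 71.4% and 71.3% won't affect which transformants you pick, so yesterday's data are fine to use. Next time, either wait about five seconds before recording or apply the same time gate to every sample. A minute gives you roughly 48,000 events, so you could also stop at 10,000 and finish each tube in about 15 seconds.

Vortex each tube just before loading, since yeast settle quickly, and set the GFP gate using the untransformed parent. If the reporter is on a plasmid, some negative cells are expected even under selection, so compare the median brightness of the positive cells too when choosing clones.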